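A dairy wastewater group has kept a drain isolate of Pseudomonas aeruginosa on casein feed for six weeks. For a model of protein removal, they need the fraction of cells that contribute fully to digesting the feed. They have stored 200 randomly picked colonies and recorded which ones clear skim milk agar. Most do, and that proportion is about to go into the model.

Digesting casein takes both the endoprotease LasB and the aminopeptidase PaAP, but clearing mainly reflects LasB. An rpoS mutant keeps its halo while living off other cells' PaAP. The clearing fraction H therefore contains full contributors C, rpoS-type cheaters R, and intermediates I, which often have partial LasR function:

C = H − R − I.

R can reach about a quarter of a population, so it must be measured. Patch every clearing isolate onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate. Those with marginal or no growth after 24 hours at 37°C, divided by 200, give R. Those that grow there but fail on M9 with 0.1% adenosine as sole carbon source after 48 hours, divided by 200, give I. Include wild-type, lasR and rpoS controls.

This subtraction assumes that acetylglutamate growth tracks RpoS, an unexplained link supported only in PAO1. Check it in the drain strain by sequencing rpoS from both passing and failing isolates. Confirm that presumed contributors grow well alone on casein, and that presumed cheaters grow poorly alone but gain on a producer when started at 1:99.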